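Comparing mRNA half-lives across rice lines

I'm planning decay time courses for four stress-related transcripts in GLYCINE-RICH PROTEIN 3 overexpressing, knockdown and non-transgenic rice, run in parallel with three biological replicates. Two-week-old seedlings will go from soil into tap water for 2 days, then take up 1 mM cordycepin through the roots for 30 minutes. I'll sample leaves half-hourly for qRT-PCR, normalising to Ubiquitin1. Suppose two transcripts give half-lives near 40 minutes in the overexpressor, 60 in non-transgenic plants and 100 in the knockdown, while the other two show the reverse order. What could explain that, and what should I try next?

Let's turn the half-lives into rates. For 40, 60 and 100 minutes we get about 0.017, 0.012 and 0.007 per minute. Any artefact has to produce that 2.5-fold spread, follow GRP3 dosage and run in opposite directions for two pairs measured in the same RNA.

We can take handling first. Uprooting wounds roots, tap water changes nutrients and aeration, and cutting leaves or sampling later in the day can shift stress transcripts. But two days allows the acute response to fade, the lines share the same schedule, and different starting levels don't themselves change a decay slope. We would need substantial continuing transcription that differed by both line and gene. That is possible, but shared handling is much likelier to shift the absolute values than to create these mirrored rankings.

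Next comes cordycepin, which must travel from root to leaf and also interferes with polyadenylation. A slow or partial block distorts half-lives, and the lines might transpire differently. Yet poorer delivery in one line should make all four transcripts look longer-lived there. Likewise, Ubiquitin1 decays too, but normalising subtracts the same rate from all four within a line. Neither readily gives us a reversal.

So our best reading is that GRP3 affects stability in a transcript-specific way, promoting decay of the first pair and protecting the second. That is reasonable for an RNA-binding protein, whose effect depends on where it binds and which factors it recruits or displaces, although the action could be indirect.

Next we would test binding by crosslinked RNA immunoprecipitation, then swap or mutate the bound regions in reporters to see whether GRP3 dependence follows them. A mock time course without cordycepin and an intron-containing pre-mRNA assay would check drift and shutoff, while metabolic pulse-chase labelling would give us half-lives without the inhibitor.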